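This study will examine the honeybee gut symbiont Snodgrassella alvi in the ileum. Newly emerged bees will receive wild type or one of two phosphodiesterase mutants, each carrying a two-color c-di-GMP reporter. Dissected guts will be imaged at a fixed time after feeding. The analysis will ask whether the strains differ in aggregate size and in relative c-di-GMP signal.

Morphology will come from additional bees given each strain with constitutive GFP alone, at matching dose and timing. This is because a sensor that works in culture, pFY4535, disrupts aggregation of high-c-di-GMP Vibrio fischeri in squid, although the effect is not established in bees. For every strain, we will first compare aggregate area, number and compactness between labels. Strains that match will enter the c-di-GMP analysis. For any mismatch, a constitutive-mCherry version will identify the outlier, and if that is the reporter version, the strain's gut reading will be withheld.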